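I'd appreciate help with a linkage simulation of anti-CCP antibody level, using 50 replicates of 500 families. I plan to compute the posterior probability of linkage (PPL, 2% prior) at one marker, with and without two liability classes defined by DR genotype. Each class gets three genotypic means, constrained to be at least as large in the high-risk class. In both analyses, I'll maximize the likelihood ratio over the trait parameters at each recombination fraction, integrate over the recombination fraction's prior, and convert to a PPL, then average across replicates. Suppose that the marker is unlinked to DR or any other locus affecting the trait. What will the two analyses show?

An unlinked marker normally drives the PPL below its prior, but that depends on integrating over the trait parameters. You are maximizing over them. Setting the genotypic means equal gives a likelihood ratio of 1, so the maximum is at least 1 at every recombination fraction. The integrated ratio is therefore at least 1, and the PPL cannot fall below 2%.

Will the extra means inflate it further? Your constraint allows the two classes to be identical, so the larger model contains the smaller one. Its maximum must be at least as high in every replicate, and will usually be higher because it can fit more chance cosegregation. The ordering constraint limits this gain, but averaging 50 replicates does not remove it. Integrating over the trait parameters would let evidence against linkage accumulate.

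As planned, both analyses will average above 2%, and the liability-class analysis will be higher despite the absence of linkage. That increase reflects overfitting and gives no evidence of an interaction with DR.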